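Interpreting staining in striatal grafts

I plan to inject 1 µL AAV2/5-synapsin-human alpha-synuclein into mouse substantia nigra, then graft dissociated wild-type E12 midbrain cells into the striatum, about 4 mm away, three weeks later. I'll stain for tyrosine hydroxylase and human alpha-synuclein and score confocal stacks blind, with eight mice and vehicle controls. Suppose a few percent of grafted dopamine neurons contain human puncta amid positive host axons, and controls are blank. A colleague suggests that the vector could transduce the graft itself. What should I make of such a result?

I first ask how infectious vector would reach the graft. A microlitre injected into the nigra spreads mostly locally, and the graft arrives 4 mm away and three weeks later, by which time free particles should largely have been taken up or cleared. AAV can travel along axons, so the route isn't impossible, but the vector cannot replicate. Enough of the original capsids would have to persist intact, leave host terminals and enter a few percent of grafted neurons. That seems unlikely, especially beside a continuous supply of human protein from the surrounding axons.

I also consider what transduction would look like. A neuron expressing alpha-synuclein from the synapsin promoter should generally show diffuse staining through its soma and processes. Discrete puncta in otherwise negative cells fit uptake much better.

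My other concern is that a host bouton pressed against a grafted neuron could appear to be inside it, given the poorer axial resolution of confocal imaging. Vehicle controls wouldn't reveal this, and it could inflate a small count. I would therefore count only puncta enclosed by tyrosine hydroxylase-positive cytoplasm in orthogonal views, across consecutive planes and unconnected to a passing fibre.

With that scoring, I would read the result as host-to-graft transfer of human alpha-synuclein in a small fraction of dopamine neurons. Direct transduction is an unlikely explanation, and in situ hybridisation for vector RNA could address it if diffusely filled cells appear. The puncta alone would not establish seeded aggregation of the graft's own protein.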